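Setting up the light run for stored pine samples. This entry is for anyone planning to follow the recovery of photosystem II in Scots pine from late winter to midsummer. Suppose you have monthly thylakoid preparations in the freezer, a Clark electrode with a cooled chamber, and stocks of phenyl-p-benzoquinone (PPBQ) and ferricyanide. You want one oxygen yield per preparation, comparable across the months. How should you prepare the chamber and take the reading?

A Clark trace is the balance of oxygen made and oxygen used, and thawed pine thylakoids can use oxygen under illumination despite added acceptors. This consumption continues when water oxidation is blocked, and its cause is unsettled. Because it is stronger in early spring, it distorts a seasonal series unevenly. In air-saturated buffer, summer traces can bend downward, while early-spring traces can fall below their starting level even though PSII works. A dark recording cannot correct for something that light switches on.

The essential step is to start every month's sample at zero oxygen.

1. Load 500 µL of thylakoid storage buffer containing 250 µM PPBQ and 500 µM ferricyanide, and hold it at 10–12 °C.
2. Pass nitrogen through the liquid until the signal is zero.
3. Add a volume of thylakoids that holds 50 µg of chlorophyll.
4. Deal with the oxygen this lets back in. Bubbling for a further 8–10 seconds, until the signal returns to zero, is one workable way.
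5. Shut off the gas and seal the chamber.
6. Give 60 seconds of light at 800 µmol photons m⁻² s⁻¹.
7. Record the oxygen gained as a net yield, since some newly evolved oxygen could be consumed again.

If a summer trace levels off late in the run, that is normal, because purging replaces the downturn with a plateau. If an early-spring trace rises only slowly, that is also the expected behavior. Should you need a rate from a curved trace, the first thing to try is the slope of an early straight section, corrected for drift.

Do not reserve nitrogen for the samples that look bad, because the months would then differ in assay conditions as well as season. Purge the entire series, and repeat any run that was made in air.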